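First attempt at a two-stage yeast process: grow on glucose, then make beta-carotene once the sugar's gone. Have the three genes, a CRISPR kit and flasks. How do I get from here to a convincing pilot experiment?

I would integrate all three genes under promoters that switch on as glucose runs out, then show with a time course that growth comes first and carotene follows. I am assuming S. cerevisiae and the usual crtE, crtYB and crtI from Xanthophyllomyces dendrorhous. Bacterial sets need four genes, because the synthase and cyclase are separate.

ADH2, PCK1 and MLS1 are a good promoter set in rich medium, needing no inducer and working while the cells consume the ethanol they made earlier. In minimal medium ADH2 can stay weak after glucose runs out, so if that is your eventual process, first compare it there with SSA1 and HXT7 in a GFP time course. Use a different terminator for each gene, since repeats encourage recombination. GAL promoters in a gal80 deletion strain are a strong alternative if you can make the extra edit.

Insert the cassettes at a well-characterised site such as X-2 or XII-2, using about 500 bp homology arms and roughly a microgram of donor with your Cas9 and guide plasmid. Check both junctions by PCR, sequence the insert, cure the plasmid and freeze three independent clones. Colonies should turn yellow or orange as they age.

For the pilot, grow those clones and the parent in 25 mL YPD with 2% glucose in 250 mL baffled flasks, at 30 °C and 220 rpm. Inoculate at OD 0.05 from exponential precultures, because saturated ones will already be induced. Sample at 0, 8, 12, 16, 24, 48 and 72 hours for biomass, glucose and pigment. A control kept in high glucose by repeated dilution shows that depletion is the trigger.

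Bead-beat pellets in acetone with 0.1% BHT in dim light, repeating until they are white. Absorbance near 450 nm tracks total carotenoids, but confirm beta-carotene by HPLC against a standard. Report both mg/L and mg/g dry weight. A convincing result is near-parental early growth, followed by rising pigment per gram after glucose disappears in all three clones.

If colour is weak, try 20 to 25 °C for the production stage or add 1% ethanol, then introduce tHMG1. Red cells suggest lycopene accumulation and call for more crtYB.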